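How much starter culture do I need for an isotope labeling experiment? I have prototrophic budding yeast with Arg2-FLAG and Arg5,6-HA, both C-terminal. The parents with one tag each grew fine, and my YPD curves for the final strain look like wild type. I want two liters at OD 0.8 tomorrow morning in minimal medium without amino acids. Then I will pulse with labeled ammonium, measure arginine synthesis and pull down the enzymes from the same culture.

Hold off on the big flask, because this strain may barely grow in it. Those two tags can each be harmless yet cause arginine auxotrophy together, which YPD hides. You might expect safety because Arg5,6 is cleaved, leaving the tag on the reductase while Arg2 binds the kinase. The pair can fail anyway. The evidence is from plates in one background, and tags, linkers and genotype can change which pairs fail, but assume you need arginine until you have checked.

Wash your strain, both parents and the untagged wild type. Starting near OD 0.5, spot tenfold dilutions on YPD, minimal, and minimal plus 1 mM arginine. If yours alone needs arginine, and independent isolates agree, use the single-tagged strains or change a tag and retest. Supplementing would spoil your measurement, since arginine represses and inhibits its own synthesis.

If it passes, grow a small minimal culture and count doublings as log2(final OD / starting OD). Redilute to confirm continued growth, because reserves might provide one or two doublings. Using the sustained doubling time, inoculate at OD = 0.8 / 2^(growth time / doubling time).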